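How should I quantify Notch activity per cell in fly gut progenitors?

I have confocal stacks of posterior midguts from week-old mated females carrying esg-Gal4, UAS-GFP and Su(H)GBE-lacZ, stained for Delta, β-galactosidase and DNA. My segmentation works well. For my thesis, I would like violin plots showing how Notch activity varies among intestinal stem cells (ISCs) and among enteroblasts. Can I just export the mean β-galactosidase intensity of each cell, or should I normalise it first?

You need to change the reporter first. ISCs have low but real Notch activity, and Su(H)GBE-lacZ leaves them at background. Your ISC violin would mostly show noise, which normalisation cannot repair and longer exposures are unlikely to help.

Use E(spl)mβ-lacZ, which is strong in enteroblasts and generally detectable, though much weaker, in ISCs. Request it if necessary, or validate an mα or m3 readout. Avoid substituting m8, which also oscillates in ISCs independently of Notch.

1. Raise reporter flies, reporter-free flies, and reporter flies carrying Notch RNAi under esg-Gal4 with temperature-sensitive Gal80. Move adults from 18°C to 29°C for up to a week, matching controls for temperature and reporter dosage.
2. Repeat your stain. Call small Delta-positive cells ISCs, and their GFP-positive, Delta-negative neighbours enteroblasts. Both express this reporter, so β-galactosidase cannot define the classes.
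3. On pilot guts, find settings that lift ISCs above reporter-free background. If enteroblasts saturate, add a lower exposure and cross-calibrate the two.
4. Erode your three-dimensional masks to limit spillover. For each cell, calculate corrected intensity as its mean minus the median of matching reporter-free cells.
5. Plot all the continuous values beside the controls. A cutoff suited to enteroblasts would throw away the ISC signal.
6. Confirm that Notch RNAi brings ISCs close to background, which tests whether the faint signal depends on Notch. Knockdown also produces ISC-like clusters and removes bright enteroblasts, so lost spillover could look like lost activity. Check that normal ISCs without a bright neighbour have signal too.

The evidence for this reporter is qualitative, so validate the quantification on your own images. Neither linearity nor a numerical enteroblast-to-ISC ratio is established, and stable β-galactosidase records accumulated transcription.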